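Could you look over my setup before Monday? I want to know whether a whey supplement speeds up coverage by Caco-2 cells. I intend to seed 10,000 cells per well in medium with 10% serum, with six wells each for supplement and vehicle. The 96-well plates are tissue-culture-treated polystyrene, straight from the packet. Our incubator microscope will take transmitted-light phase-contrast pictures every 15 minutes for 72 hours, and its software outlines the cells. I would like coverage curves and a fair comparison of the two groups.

Your cells will sit on tissue-culture polystyrene and be measured by their outlines, so your plan can go ahead as written.

Extra preparation matters on gold nanocup sensors, which respond only to material very close to the metal. There, weak attachment and light seeding cost signal, and a washed coat of 100 µg/mL polyethyleneimine with 20,000 cells per well is a better starting point than bare gold. Labs report mixed results with that recipe, so check it against uncoated wells if you ever switch. Phase contrast has no such thin sensing zone, and Caco-2 cells attach well to treated plastic in serum.

1. Leave the plate uncoated. Assign both groups to interior wells at random, and fill the outer wells with sterile buffer to limit evaporation.
2. Prepare a single-cell suspension and check its viability, because clumps make starting coverage uneven.
3. Seed 10,000 cells in 100 µL of supplement or vehicle medium per well. This leaves room for the growth you want to measure.
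4. Let the cells settle on a level surface for about 20 minutes, then move the plate to the microscope and allow any condensation to clear.
5. Image the same fields every 15 minutes for 72 hours. If you need to change the medium, do so in both groups together.
6. Check the software's outlines by eye in early, middle and late frames, since flat cells can be missed. Use the same settings throughout.
7. Calculate percentage coverage as 100 times cell-covered area divided by field area, and average the fields within each well.
8. Compare the time to 50% coverage, or the area under the curve if some wells never reach it. Repeat on at least three separate days, treating each day as one independent replicate.

Report the outcome as coverage, since a filled well does not prove that tight junctions have formed.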